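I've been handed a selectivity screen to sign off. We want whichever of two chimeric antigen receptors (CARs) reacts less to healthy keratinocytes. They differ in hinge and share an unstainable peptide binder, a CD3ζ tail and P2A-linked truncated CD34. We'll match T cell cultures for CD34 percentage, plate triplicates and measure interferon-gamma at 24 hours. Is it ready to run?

The plan takes a milestone along the way as proof of arrival, which overcounts successes whenever a later requirement goes unmet. Fly larvae with weakened moulting-hormone synthesis can manage one moult on extra cholesterol, probably using leftover enzyme activity, and then stall. Anyone scoring that moult calls them rescued.

Our first moult is CD34 staining, and the full journey is a cell bearing receptor. A culture with little CAR would leave keratinocytes alone, and I'd credit its hinge with selectivity. One of two similar constructs can indeed show the marker while nearly lacking CAR. That is unexplained and thinly documented, but I can't exclude it here.

So it isn't ready until we add an anti-CD3ζ blot ahead of the matching. I'll take five million cells per construct around day five, include untransduced cells, and look above the endogenous 16 kDa band. If CAR signals are similar after dividing by loading control and CD34-positive fraction, we proceed. If one is barely there, I'll record an expression failure, sequence the plasmid and retest without the marker cassette before judging its hinge.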